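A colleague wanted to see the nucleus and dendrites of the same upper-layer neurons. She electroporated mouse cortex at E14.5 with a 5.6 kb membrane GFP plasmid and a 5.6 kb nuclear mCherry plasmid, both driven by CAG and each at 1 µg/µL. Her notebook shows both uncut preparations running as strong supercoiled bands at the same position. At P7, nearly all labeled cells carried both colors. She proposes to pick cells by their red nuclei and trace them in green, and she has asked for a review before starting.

She should go ahead with the tracing and treat the two colors as labels of one population.

A mixed injection needs more thought when one plasmid is much longer or less supercoiled than its partner. Small, compact DNA appears to travel farther into the ventricular wall during the pulses, reaching older cells that are already leaving. It therefore labels an extra fringe of earlier-born, deeper neurons, while the slower plasmid favors later-born neurons near the pia. Selecting cells by one color can then give a different cohort from selecting by the other.

Her plasmids are both 5.6 kb and run together as supercoiled DNA, so they should reach the same cells. The near-complete overlap agrees with that. An occasional single-color cell is expected from chance differences in uptake or from detection limits, and it gives her no reason to rebuild either construct.

She can sample red nuclei throughout the labeled band, trace the green arbors, exclude those cut by sectioning, and summarize the measurements by animal.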